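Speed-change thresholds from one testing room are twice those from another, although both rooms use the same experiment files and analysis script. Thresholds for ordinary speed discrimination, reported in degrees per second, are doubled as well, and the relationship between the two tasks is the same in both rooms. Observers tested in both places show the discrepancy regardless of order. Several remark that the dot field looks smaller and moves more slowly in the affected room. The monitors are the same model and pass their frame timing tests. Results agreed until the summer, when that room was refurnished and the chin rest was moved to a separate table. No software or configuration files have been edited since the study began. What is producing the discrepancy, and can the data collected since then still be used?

The viewing distance has almost certainly increased, probably to about double. The software still converts degrees to pixels using the old distance, so the dots are smaller and slower at the eye than the files say. That inflates both reported thresholds alike and leaves their ratio intact.

Measure from eye to screen in both rooms and compare with the configured value before moving anything, since you need that number to rescue the data. Then restore the distance, fix the chin rest and monitor in place, and retest a few observers. At 57 cm, a 10 degree bar should measure about 10 cm.

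The data are probably usable, provided the chin rest stayed put after the move. Multiply speeds, sizes and thresholds by the configured distance divided by the actual distance, or recompute from pixels with the full trigonometry for a wide field. Weber fractions and ratios between tasks need no rescaling.

However, those observers really did see slower reference speeds and a smaller, denser field, so analyse the sessions at their true values and report the deviation. This matters because a constant Weber fraction would have left the reported thresholds nearly unchanged. Doubling suggests that performance was near an absolute floor, as happens at slow speeds, or suffered from the smaller field. Use the observers tested in both rooms to check that corrected thresholds agree before pooling, and otherwise keep those sessions as a separate condition.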